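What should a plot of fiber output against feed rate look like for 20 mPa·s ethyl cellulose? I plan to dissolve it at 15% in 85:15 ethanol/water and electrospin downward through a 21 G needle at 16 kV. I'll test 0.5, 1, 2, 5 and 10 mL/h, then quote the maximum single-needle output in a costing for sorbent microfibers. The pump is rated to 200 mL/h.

Best answer: You intend to quote an overall maximum from the bottom twentieth of the available range. When two processes compete, as feeding and evaporation do, a response can fall and then climb again. A narrow survey shows only the first hump, and that looks convincingly like the optimum.

You may well see tolerable spinning around 1 mL/h and increasing clogging toward 10. If there is a recovery beyond that, your costing will greatly overstate the needles or hours required.

There is a specific reason to suspect one. The 10 mPa·s grade, at 20% in 8:2 ethanol/water, is unstable at intermediate feeds but spins steadily from a plain needle at 100–150 mL/h, with the cone drawn inside. It yields up to about 25 g/h of porous, bead-free microfibers, more uniform than at 1 mL/h, where you might expect wet splashes. The fast feed probably prevents the tip from drying. Your grade and solvent ratio differ, so your window could be shifted or missing.

To find out, add 30, 60, 100 and 150 mL/h, working in a fume hood with a grounded collector and watching for pump stalling. Neither sputtering nor a hidden cone is a reason to quit. Vacuum-dry and weigh ten-minute collections, and examine them by electron microscopy. Base the costing on the fastest feed that reproducibly gives a steady jet and distinct fibers without beads.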